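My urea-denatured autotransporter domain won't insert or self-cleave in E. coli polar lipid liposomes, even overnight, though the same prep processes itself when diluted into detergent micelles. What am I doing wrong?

Probably nothing is wrong with your protein or handling. E. coli polar lipid is a very poor membrane for unassisted barrel folding. Its PE and PG headgroups impose a large kinetic barrier, which the BAM complex overcomes in the cell. Processing in micelles shows that your prep is competent, so I'd change the lipid first.

Try a thin phosphatidylcholine bilayer, such as di-C10 PC or DLPC, sonicated or extruded to 50 to 100 nm. Start with 1 to 2 µM protein and roughly 1,000 lipids per protein, at 30 to 37 °C in the buffer that works for micelles. Dilute the protein rapidly into the vesicles and sample from five minutes to overnight. If that works, blend in PE or PG to see how much it tolerates.

The next possibility is that the protein aggregates before it can insert, which matters much more when folding is slow. Spin the urea stock hard before use, lower the protein concentration, and compare residual urea at about 0.5, 1 and 2 M. A protein pellet after ten minutes in a microfuge, especially in a no-lipid control, suggests aggregation. Preincubating with a several-fold excess of SurA can help keep it soluble.

One experiment should separate these. Run micelles, short-chain PC, E. coli lipid and buffer alone in parallel, then load each boiled and unboiled on a cold gel. A heat-modifiable band reports barrel folding, while the smaller product reports cleavage. If you see folding without cleavage, check that the pH matches your detergent reaction. Neither result proves insertion by itself, so confirm it by flotation after a urea wash.

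If you need native-like lipids, use proteoliposomes containing BamABCDE and deliver the substrate with SurA, a combination that has worked for the autotransporter EspP. If you only need the finished barrel in a membrane, fold it in detergent and reconstitute it by detergent removal, accepting that it will already have cleaved.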